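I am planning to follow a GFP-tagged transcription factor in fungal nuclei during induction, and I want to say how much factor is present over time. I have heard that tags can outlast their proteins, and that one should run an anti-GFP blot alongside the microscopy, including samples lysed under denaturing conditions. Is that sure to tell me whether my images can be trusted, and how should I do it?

Yes, the blot will distinguish full-length fusion from GFP-sized fragments, which images cannot do. And yes, the two can give different impressions. In Trichoderma reesei germlings, intact GFP–XYR1 decreases in non-denaturing extracts between one and three hours of sophorose induction as fragments increase, while nuclei are reported to be very bright. Degradation in living cells is the likely cause, but extraction damage and vacuolar cleavage remain possible. GFP-tagged CRE1 stays largely intact in that fungus on glucose, so your factor needs its own test.

1. Choose an early and a late time. Image each culture and harvest it immediately.
2. Split each harvest. Snap-freeze one half for your usual extraction, and lyse the other at once in TCA or hot SDS. Protease inhibitors alone do not rule out breakage in the tube.
3. Run both preparations on a gel that separates the fusion from 27 kDa GFP, and probe with anti-GFP. A workable load is 20 µg of total protein per lane.
4. Include an untagged strain for background bands, a stable fusion, and 0.35 µg of total protein from a strain expressing GFP alone from a strong constitutive promoter. The stable fusion detects only general degradation, so a fragile fusion could break while this control looks fine.
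5. Compare the two preparations at each time.

The blot will not tell you where fragments sit in the cell, so finding them does not prove that the nuclear signal is free GFP. It does give you a rule for reporting.

If the denatured samples are mostly full length at both times, use your images as a proxy for nuclear factor, and change your routine lysis if it generates fragments. If fragments remain prominent in those samples, quantify their full-length band as whole-cell abundance and describe the images only as GFP signal.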